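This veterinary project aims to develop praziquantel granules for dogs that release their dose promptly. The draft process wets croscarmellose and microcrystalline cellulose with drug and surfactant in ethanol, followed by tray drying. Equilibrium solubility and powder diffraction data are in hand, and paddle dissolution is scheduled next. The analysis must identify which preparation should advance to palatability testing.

We will rank preparations by percentage dissolved at ten minutes, because high solubility and low crystallinity cannot ensure prompt release. The starting candidate will be loaded onto croscarmellose only, with cellulose blended in after drying. Its comparators will be a dry blend and the draft process at identical composition and granule sieve fraction, each tested in triplicate.

Drying with cellulose can delay or hasten release, and evidence across laboratories is inconsistent, so comparisons will be two-sided. If the draft process trails, we will change the addition order before increasing surfactant.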